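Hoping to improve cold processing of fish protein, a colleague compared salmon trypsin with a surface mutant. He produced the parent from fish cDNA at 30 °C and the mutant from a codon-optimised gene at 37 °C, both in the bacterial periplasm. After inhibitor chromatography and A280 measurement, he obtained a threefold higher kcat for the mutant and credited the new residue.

The gene's coding and the growth temperature changed along with the residue. In a difficult folder, these can shift apparent kcat severalfold by themselves, probably because impaired molecules survive inhibitor chromatography and count towards A280. His comparison is confounded.

He should introduce the mutation into the fish cDNA, express both constructs at the temperature giving the parent higher specific activity, and compare independent preparations, ideally using kcat = Vmax/[titrated sites]. Evidence across enzymes is thin, but making the parent both ways would show whether his trypsin is susceptible.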